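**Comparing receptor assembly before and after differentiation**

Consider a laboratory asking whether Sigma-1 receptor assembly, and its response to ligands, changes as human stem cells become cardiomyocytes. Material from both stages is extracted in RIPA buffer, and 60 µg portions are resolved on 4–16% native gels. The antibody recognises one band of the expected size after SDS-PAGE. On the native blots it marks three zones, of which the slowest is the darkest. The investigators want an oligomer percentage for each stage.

It is tempting to read the slowest zone as a large receptor complex, but in a heavily loaded RIPA extract it is probably non-specific. Native proteins display epitopes and complexes that denatured proteins do not, so specificity must be established again. The potential error is large. Background equal to the receptor signal makes a true oligomer fraction of 20% read as 60%, and it halves percentage-point differences between samples.

The analysis proceeds as follows.

1. **Establish specificity.** For each stage, run knockout extract beside wild-type extract on the native gel. Retain only zones that the knockout abolishes. This control matters most.
2. **Choose the load.** Compare roughly 25 and 60 µg. Light loading reduces top background, although fading is not proof of its identity. Heavy loading brings out scarce oligomers and is acceptable while the zones remain resolved.
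3. **Provoke a shift.** Expose intact cells to the antagonist BD-1047 at 2 µM for three hours. The middle zone should strengthen at the expense of the fastest.
4. **Name the zones.** When the controls agree, label them non-specific, oligomers and protomers, from top to bottom. The last may contain dimers. Without controls, these names are tentative.
5. **Calculate within lanes.** From oligomer intensity O and protomer intensity P, obtain O/(O+P) and P/(O+P). The top zone enters neither numerator nor denominator. A separate denaturing blot is an unsuitable reference because antibody reactivity appears to vary between formats.
6. **Assess agonists by competition.** With 0.1% SDS in the buffer, few oligomers remain for an agonist to reduce. Titrate it against a low, still effective antagonist dose, comparing with antagonist alone and including PRE-084 as a positive control. An agonist with affinity near 100 nM may require a 100- to 1,000-fold excess. Confirm agonism functionally, since concentrated lipids can perturb membranes.

Experience with this procedure is limited, and large assemblies can be real in gentler detergents or purified material. The knockout comparison should therefore be repeated whenever conditions change. The resulting fractions reflect what withstands extraction and reveal neither subunit numbers nor the balance inside living cardiomyocytes.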